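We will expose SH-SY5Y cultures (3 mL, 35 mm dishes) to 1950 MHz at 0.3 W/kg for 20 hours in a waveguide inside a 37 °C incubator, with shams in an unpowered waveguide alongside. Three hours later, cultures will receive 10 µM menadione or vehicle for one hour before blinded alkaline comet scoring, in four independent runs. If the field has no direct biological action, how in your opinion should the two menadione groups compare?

The main way a field with no direct biological action could still separate your groups is by warming the medium, since only one waveguide is powered and mild heat stress can alter how cells handle a later oxidant. At 0.3 W/kg, 3 mL absorbs about 0.9 mW. Over 20 hours that is about 65 J, enough to raise the temperature by about 5 °C if none escaped.

However, a small dish sheds heat readily. With roughly 20 to 30 cm² of surface and ordinary convective and radiative losses, it should lose roughly 10 to 30 mW per degree above its surroundings. The temperature would therefore level off within tens of minutes, roughly 0.03 to 0.1 °C above the sham. Several dishes in a poorly ventilated waveguide might run somewhat warmer, but heat preconditioning generally needs a rise of a degree or more, and usually several. Uneven absorption is unlikely to close that gap, because heat spreads quickly through such a small volume.

Residual warmth could also change menadione uptake, redox cycling or DNA repair during the challenge. That does not hold up either, because the three-hour interval lets an already tiny difference decay completely before you add the drug. The shared incubator also gives both groups essentially the same ambient temperature and CO₂.

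I would expect the exposed and sham menadione groups to show the same DNA damage within run-to-run scatter, with both above their vehicle controls and no consistent direction to the difference across the four runs. Your sham is a suitable comparison, and a reproducible difference would not plausibly be explained by heating at this absorption rate.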